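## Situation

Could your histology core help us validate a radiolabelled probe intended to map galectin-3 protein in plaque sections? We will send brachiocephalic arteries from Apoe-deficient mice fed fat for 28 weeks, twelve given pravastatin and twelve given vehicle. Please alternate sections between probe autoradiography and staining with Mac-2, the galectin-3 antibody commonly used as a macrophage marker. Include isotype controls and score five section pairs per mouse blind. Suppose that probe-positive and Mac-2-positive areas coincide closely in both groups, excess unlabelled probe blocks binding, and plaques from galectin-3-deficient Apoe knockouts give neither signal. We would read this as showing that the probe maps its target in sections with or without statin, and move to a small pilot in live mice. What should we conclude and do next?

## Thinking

The claim under test is that the probe maps galectin-3 protein in sections from treated and untreated mice. One possible difficulty is that pravastatin could change galectin-3 expression per macrophage, so that Mac-2 area no longer tracks macrophage content. That would matter for a claim about cell numbers. Here, however, the antibody recognises the very protein the probe is meant to bind. If expression halved in an unchanged cell population, both signals should fall, and their agreement would remain the right test.

Coincidence could also arise because lipid-rich or necrotic tissue, abundant after 28 weeks of fat feeding, retains both reagents. Such retention is usually hard to saturate, whereas unlabelled probe blocks this binding. A saturable site on another galectin would pass the blocking test, but should persist in galectin-3-deficient plaques, which give neither signal. Those plaques, with the isotype controls, also answer the question of antibody background.

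Spatial mismatch is another candidate. Adjacent sections are typically 5 to 10 micrometres apart, and autoradiography commonly resolves tens of micrometres to about a hundred, against plaques several hundred micrometres across. That supports regional mapping, and no single-cell claim is being made. Five blinded pairs in each of twelve mice give sixty comparisons per group across enough independent animals to make a chance match implausible. Saturation of the stain could distort intensity, but the conclusion concerns location.

Delivery remains untested. A section is bathed in probe and then washed, while in an animal plaque entry competes with clearance, and a lesion well under a cubic millimetre lies beside a much larger pool of labelled blood. Poor contrast is therefore a real risk. It does not weaken the section result, and further histology cannot settle it, since it is the question a small live pilot exists to answer.

None of these alternatives undermines the proposed reading. The stated results would justify concluding, with high confidence, that the probe maps galectin-3 in plaque sections with or without pravastatin. The work should proceed to the small pilot in live mice as planned.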